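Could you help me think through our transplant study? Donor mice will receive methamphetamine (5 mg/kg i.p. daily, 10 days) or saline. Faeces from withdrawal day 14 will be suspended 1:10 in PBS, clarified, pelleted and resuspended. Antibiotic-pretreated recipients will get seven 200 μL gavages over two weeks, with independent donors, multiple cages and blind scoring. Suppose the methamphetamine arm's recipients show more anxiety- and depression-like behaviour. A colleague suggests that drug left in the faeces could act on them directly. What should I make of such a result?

Let's list what differs between the two gavage tubes besides the microbes. Residual drug would be in only one arm, so the saline control wouldn't cancel it, and we need its size. Methamphetamine's half-life in mice is roughly an hour. Even if we allow twelve hours, fourteen days gives us 28 halvings, a fall of more than a hundred-million-fold. Tissue release or contaminated bedding could leave traces, but we then discard most soluble material with the supernatant. An active dose would be micrograms per mouse, around a percent or more of a donor's entire daily injection of roughly 125 μg. We should be orders of magnitude below that.

Could equal stool weights deliver unequal numbers of bacteria? Methamphetamine alters appetite and gut transit, but those acute effects should have subsided, and seven gavages into a depleted gut should blunt modest differences in loading. Antibiotics and gavage stress are shared by both arms.

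So we would read the result as evidence that the microbiota left after methamphetamine exposure and withdrawal can transfer anxiety- and depression-like behaviour to these recipients. It wouldn't tell us how the drug changed that community, but direct carryover isn't a credible explanation.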